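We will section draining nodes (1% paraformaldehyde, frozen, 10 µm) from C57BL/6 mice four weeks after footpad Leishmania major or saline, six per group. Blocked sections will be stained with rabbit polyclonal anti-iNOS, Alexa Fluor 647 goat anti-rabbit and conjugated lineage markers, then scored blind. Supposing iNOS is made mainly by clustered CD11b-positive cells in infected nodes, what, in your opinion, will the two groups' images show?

A misleading image alongside clean saline controls would require background that appears only with infection. One source is the secondary antibody, because infected nodes contain more mouse immunoglobulin and more Fc receptor-bearing myeloid cells. To change the reading, this binding would have to rival the bright cytoplasmic signal of induced iNOS. That is unlikely after blocking, especially with a cross-adsorbed secondary, and immunoglobulin staining would favour plasma cells and follicles. An infected section stained with nonimmune rabbit IgG would reveal it.

The polyclonal primary could also recognise another protein. Other nitric oxide synthases would mainly give vascular or neural staining in both groups. Mimicking the expected pattern would take an abundant, infection-induced cross-reactant, which only infected iNOS-deficient tissue would rigorously exclude, but nothing here suggests one.

Infected nodes should therefore be enlarged and show bright patches of cytoplasmic iNOS within clusters of CD11b-positive cells, many probably also CD11c-positive if that marker is included. Some CD11b-positive cells will lack iNOS, and B and T cells will be essentially negative, apart from apparent overlap at cluster edges. Saline nodes should be small, with resident CD11b-positive cells but little or no iNOS and no comparable clusters.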